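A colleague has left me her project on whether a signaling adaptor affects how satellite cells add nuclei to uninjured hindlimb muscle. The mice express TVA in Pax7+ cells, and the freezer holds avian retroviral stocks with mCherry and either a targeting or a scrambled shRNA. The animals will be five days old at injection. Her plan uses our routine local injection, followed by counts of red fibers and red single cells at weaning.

Does the vector's preference for division matter here? It would in adult quiescence experiments, where injuring muscle to improve infection activates the cells. There, concentrated RCAS injected repeatedly by tail vein can label enough without injury. Added MyoD and red fibers then stand out against three-week controls that are over 95% Pax7+ and under 5% MyoD+. Outcomes elsewhere are inconsistent, so labeling would need checking.

At five days old, though, many satellite cells are already proliferating. I'll keep her local injection and compare fusion between hairpins as planned.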